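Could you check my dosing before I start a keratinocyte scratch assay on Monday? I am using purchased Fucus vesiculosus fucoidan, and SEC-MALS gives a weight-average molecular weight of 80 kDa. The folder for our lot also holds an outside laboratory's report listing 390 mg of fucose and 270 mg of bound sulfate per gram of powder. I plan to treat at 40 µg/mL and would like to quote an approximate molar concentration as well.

Molecular weight describes size without establishing identity, so converting it to molarity can mislead when only the label says a powder is fucoidan. Your outside report already shows abundant fucose and sulfate in this very lot, and no repeat testing is needed.

Go ahead with the usual conversion. Dividing 0.040 g/L by 80,000 g/mol gives 0.5 µM. Call that nominal, because it rests on powder mass and a weight average over many chain lengths. Report it with the 40 µg/mL and the lot number, and start on Monday with your vehicle control.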